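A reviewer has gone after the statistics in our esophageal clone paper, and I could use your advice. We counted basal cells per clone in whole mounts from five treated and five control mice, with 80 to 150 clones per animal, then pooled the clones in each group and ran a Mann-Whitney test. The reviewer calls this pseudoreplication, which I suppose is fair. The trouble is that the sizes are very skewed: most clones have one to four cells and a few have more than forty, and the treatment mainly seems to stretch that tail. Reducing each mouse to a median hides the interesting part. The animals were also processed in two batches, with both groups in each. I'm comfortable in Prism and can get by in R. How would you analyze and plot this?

I'd compare the fraction of large clones per mouse, which captures the tail while making the animal the replicate, as the reviewer rightly wants.

1. Choose one cutoff, such as a biologically meaningful size or the control 90th percentile. Acknowledge that it was chosen after seeing the data, and show that neighboring cutoffs agree.

2. For each mouse, calculate log((large + 0.5)/(small + 0.5)) from the clone counts. In Prism, run a two-way ANOVA with treatment and batch as main effects, and report the treatment effect with its confidence interval.

3. Support this with a mixed model in R: glmmTMB(size ~ treatment + batch + (1|mouse), family = truncated_nbinom2, data = d). Truncation accounts for every scored clone having at least one basal cell. This tests overall size, so check with DHARMa that it fits the tail. If it fits poorly, use per-mouse means in the same ANOVA, since means respond to large clones.

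4. Plot the fraction of clones at or above each size on a logarithmic y axis, with one thin line per mouse and thicker group averages. Alongside, show the ten large-clone fractions, with symbols indicating batch.

If the reviewer wants a distribution-free test, permute treatment labels among whole mice within each batch.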